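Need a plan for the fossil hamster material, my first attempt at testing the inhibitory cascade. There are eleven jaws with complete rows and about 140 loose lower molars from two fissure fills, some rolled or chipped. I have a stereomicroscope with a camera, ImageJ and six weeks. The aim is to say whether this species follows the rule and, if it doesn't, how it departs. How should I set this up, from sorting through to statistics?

Base the test on the eleven jaws and use the loose teeth as support, since they can't be matched into individuals.

1. In week one, sort by fissure, species, position and side, using the jaws as references. Score wear and exclude teeth with rolled or chipped outlines. Give each a numbered tube.

2. In weeks two and three, photograph each crown with its chewing surface level, at fixed magnification, with a scale at crown height. Fine sand makes positioning easy.

3. In week four, trace crown areas in ImageJ and record length and width. Remount and remeasure twenty teeth blind, aiming for differences below about 3%.

4. In week five, calculate each jaw's departure as M3/M1 − (2 × M2/M1 − 1), separately for length and area, and report each mean with its 95% confidence interval. Positive means M3 is larger than predicted and negative means smaller, while a narrow interval around zero supports the rule on average. The sign can reverse between measures, because widths may change differently along the row, and neither measure is established as better. Call M3 simply larger or smaller only if both intervals fall on the same side of zero. Otherwise, state each result and inspect width ratios. Plot the ratios against the predicted line, but don't rely on a slope from eleven points.

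5. For loose teeth, calculate the same departures from mean lengths and mean areas at each position, bootstrapping 10,000 times within each fissure. Pool the fills only if sizes and proportions agree.

Keep week six for repeats and writing. Check the sieve mesh early, since losing small third molars inflates their mean. If the two samples disagree, favour the jaws.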